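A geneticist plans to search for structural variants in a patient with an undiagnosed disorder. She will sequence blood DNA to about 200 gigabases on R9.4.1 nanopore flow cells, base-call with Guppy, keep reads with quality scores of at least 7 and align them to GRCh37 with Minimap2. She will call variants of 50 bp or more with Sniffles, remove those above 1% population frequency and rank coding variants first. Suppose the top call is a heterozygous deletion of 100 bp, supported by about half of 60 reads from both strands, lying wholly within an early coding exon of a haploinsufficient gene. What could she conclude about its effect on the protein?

My first thought is that 100 is not divisible by three, so this would shift the frame and introduce an early stop. That inference needs both a real deletion and a length correct to the base.

I have little doubt about its existence. Roughly 30 supporting reads from both strands, at the expected heterozygous fraction, are far beyond what random error would produce. Mismapping is unlikely unless the exon is repetitive or has a close paralogue.

The length is less secure. R9.4.1 reads have error rates of several percent, with many small indels, especially in homopolymers. Minimap2 can absorb nearby errors into the gap, and Sniffles summarises those imperfect alignments into one size. Thirty reads reduce random scatter, but errors tied to the local sequence recur across reads. An error of one or a few bases is quite plausible, and one is enough: 99 bp removes 33 amino acids in frame, as 102 bp removes 34, whereas 100 or 101 bp shifts the frame. An in-frame loss could still be damaging, but haploinsufficiency alone would not establish that.

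I would conclude that she has a convincing deletion of about 100 coding bases and a strong candidate, but cannot yet call it a frameshift or a null allele. A frameshift remains more likely, at roughly two chances in three if the size is uncertain by several bases. She should amplify across the deletion and Sanger sequence the shorter product, or use accurate short reads spanning the junction, checking for inserted bases too. If the net loss is not a multiple of three, she can predict premature termination and probably nonsense-mediated decay, provided that the exon is in the relevant transcripts and no downstream start rescues translation. If it is in frame, the effect depends on which residues are lost.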